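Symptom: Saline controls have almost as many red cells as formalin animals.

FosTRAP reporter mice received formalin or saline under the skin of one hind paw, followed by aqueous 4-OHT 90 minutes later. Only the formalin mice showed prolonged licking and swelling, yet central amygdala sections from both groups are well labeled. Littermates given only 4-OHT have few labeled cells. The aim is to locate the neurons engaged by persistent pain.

Likely cause: The drug arrived while CreER induced by handling and paw puncture was still present. The central amygdala responds to both, so a schedule built around peak Fos captures the procedure along with the pain. Subtracting saline counts cannot reveal which individual neurons are responsible.

Remedy: Label a new cohort with about five hours between the paw injection and 4-OHT. Extending to two hours is unlikely to be enough. By five, the procedural response should have largely subsided, while formalin continues to activate the region as sensitization develops. Neurons that fire only in the acute phase may be missed.

Verification: This interval is a starting point with limited evidence behind it. Run both treatments at two and five hours beside mice receiving 4-OHT alone. Accept the delay that leaves saline near the drug-only level and formalin well above it, regardless of which gives the largest count.

If the problem persists: Confirm five days of habituation and single housing from three days before labeling through one day after. Eliminate general anesthesia during labeling, since it activates central amygdala neurons.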